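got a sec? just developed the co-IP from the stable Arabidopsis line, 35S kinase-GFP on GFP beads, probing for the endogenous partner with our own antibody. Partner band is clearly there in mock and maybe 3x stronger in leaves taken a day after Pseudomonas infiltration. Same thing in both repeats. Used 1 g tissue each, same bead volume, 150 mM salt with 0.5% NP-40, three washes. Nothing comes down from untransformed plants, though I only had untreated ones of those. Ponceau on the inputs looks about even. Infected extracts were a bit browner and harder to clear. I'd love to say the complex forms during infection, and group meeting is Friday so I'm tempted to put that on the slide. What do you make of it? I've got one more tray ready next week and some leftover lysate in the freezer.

It's promising, but I wouldn't say the complex forms during infection, because it's already there in mock. For Friday, I'd write "Partner co-purifies with kinase-GFP, with greater recovery after infection (two experiments, controls pending)."

My first suspicion is that infected leaves simply contain more partner, as many defence proteins are induced by then. You may also be pulling down a different amount of kinase, since even 35S output can rise, fall or hold steady within a day of Pseudomonas infiltration. That varies between labs, so check it in your line. Ponceau won't reveal a change in either protein. Before Friday, run the frozen mock and infected lysates with your partner antibody and anti-GFP, and reprobe the IP membranes for GFP. Using unsaturated exposures, compare partner per unit of captured kinase. If input partner or captured kinase also rises about threefold, abundance could explain the result. If input partner is flat and that ratio still rises, increased association becomes more convincing.

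The other real possibility is that infected extracts are stickier. Browning and poor clearing suggest oxidised phenolics and aggregates, which untreated controls can't account for. Give next week's tray to mock and infected samples of both your line and a control, ideally free GFP or an unrelated GFP fusion in the same compartment. Infected untransformed plants will do for bead background if that's all you have. Partner appearing in the infected control would mean at least some of the increase is nonspecific.

For all samples, add about 2% PVPP and fresh 2 to 5 mM DTT along with protease inhibitors, keep everything cold, and spin twice for 10 minutes at top speed, changing tubes between spins. Match total protein before adding beads, since infection alters leaf water content. If background persists, preclear with plain beads and try 250 to 300 mM salt in the washes. Use fresh tissue extracts for this, as thawed lysate can aggregate.

If plants allow, add a harvest at around six hours, before much tissue damage, with its own mock and input blots. An increase that survives these controls would justify "infection enhances the association", and a reciprocal IP or a native promoter line would strengthen it for a paper.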